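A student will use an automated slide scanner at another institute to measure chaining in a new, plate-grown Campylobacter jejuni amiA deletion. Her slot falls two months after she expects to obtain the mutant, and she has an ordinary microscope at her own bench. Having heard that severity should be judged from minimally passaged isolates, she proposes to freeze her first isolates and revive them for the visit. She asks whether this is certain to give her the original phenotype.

Question 1. Is freezing sure to work?

No. It is the sensible first thing to try, but whether the early phenotype survives freezing and revival is untested. She is right, however, to avoid two months of restreaking. On plates this mutant gains speed, stops being tacky and loses its longest chains within five passages. Those changes are known from direct observation and pictures of one strain, without numerical scoring. A scanner would faithfully measure the milder cells and so understate the deletion's effect, however many fields it collected.

Question 2. Could sequencing or complementation certify the revived culture?

Neither could. Passaged cultures become milder with no suppressor detected, so an unchanged sequence does not show an unchanged phenotype. Complementation links the remaining defects to amiA but does not say how bad they once were. The useful reference is a record of the same isolates made before storage, which takes her as far back as her first isolation.

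Question 3. What should she do, in order?

She should pick independent isolates, begin a transfer log and freeze portions at once. Without delay, she should also grow them with wild-type and complemented controls on Mueller-Hinton plates at 38°C in 6% oxygen and 12% carbon dioxide. At 24 hours she should record colony size and texture, then photograph cells and clumps on a 1% agar slab with her own microscope. She should repeat this after five passages.

Before the visit, she should revive the stocks with as few transfers as possible and compare 24-hour plates with her first records. A stock that has kept its phenotype will show poor growth, tackiness and very long chains, and she should scan it beside its passaged descendants, reporting both with passage numbers. If those features are gone, she should take severity from her first photographs and try a fresh deletion timed for the scanner.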